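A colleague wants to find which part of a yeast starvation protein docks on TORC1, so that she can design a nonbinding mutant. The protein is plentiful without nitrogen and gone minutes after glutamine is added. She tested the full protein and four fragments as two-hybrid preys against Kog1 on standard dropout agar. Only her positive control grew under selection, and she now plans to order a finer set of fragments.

Most people would first add rapamycin, reasoning that TORC1 marks this prey for destruction on nutrient-rich agar. But colonies need TORC1. A stabilizing dose arrests growth, and a tolerable dose may leave degradation running. More fragments will not settle things either, since any that retain the destruction signal could look like nonbinders.

She should block the proteasome and establish full-length binding before mapping. To each liter of agar at 55°C, she should add 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. This gives 75 µM drug, 0.5% DMSO and 0.003% SDS, which is needed for uptake. She needs −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade plates, each with a DMSO/SDS counterpart.

After spotting tenfold dilutions and waiting three days at 30°C, she can count preys that beat the negative control under selection while matching it on −Leu/−Trp. The recipe has little validation, so a fragment counts as negative only once a blot shows that it accumulates. A pull-down should confirm the docking region before she mutates it.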